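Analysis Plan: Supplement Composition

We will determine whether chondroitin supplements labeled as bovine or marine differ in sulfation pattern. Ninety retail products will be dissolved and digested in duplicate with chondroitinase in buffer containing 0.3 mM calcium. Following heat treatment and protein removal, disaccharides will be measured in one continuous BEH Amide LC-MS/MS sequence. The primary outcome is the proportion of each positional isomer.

The buffer's calcium will survive both heating and ultrafiltration and reach the column. Such digests reportedly erode BEH Amide resolution quickly unless chelated, so isomer proportions could depend on injection order. We will therefore add EDTA to 2.5 mM between digestion and heating, confirming an excess over calcium and magnesium, including any from excipients. Filters will be regenerated cellulose, avoiding the PEG-like leachates associated with polyethersulfone and polypropylene plates. As the benefit is unquantified and its mechanism presumed, a pooled digest will test resolution across the sequence.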